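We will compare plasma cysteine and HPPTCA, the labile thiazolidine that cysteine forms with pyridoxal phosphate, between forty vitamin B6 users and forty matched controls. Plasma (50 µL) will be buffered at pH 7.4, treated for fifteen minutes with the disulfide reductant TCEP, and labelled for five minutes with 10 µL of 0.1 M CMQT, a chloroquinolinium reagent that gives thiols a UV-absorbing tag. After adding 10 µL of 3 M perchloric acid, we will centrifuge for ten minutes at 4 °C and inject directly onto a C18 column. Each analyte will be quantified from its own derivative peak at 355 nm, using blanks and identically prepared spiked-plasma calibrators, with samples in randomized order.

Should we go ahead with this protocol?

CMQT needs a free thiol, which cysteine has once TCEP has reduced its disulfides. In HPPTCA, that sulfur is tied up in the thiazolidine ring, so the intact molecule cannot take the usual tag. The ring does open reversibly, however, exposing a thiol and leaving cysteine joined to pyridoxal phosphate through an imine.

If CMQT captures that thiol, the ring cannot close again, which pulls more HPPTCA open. But how quickly does that capture happen, and at which step? You allow five minutes at neutral pH, then add acid with most of your micromole of CMQT unspent. Acid could expose more sulfur, suppress its reactivity or split the adduct, and I cannot rank those possibilities from the structure.

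The missing piece is empirical. HPPTCA does give a distinct, stable derivative, but it develops after the acid goes in and needs roughly five hours at room temperature to level off. The cysteine signal hardly moves meanwhile. Acid-driven ring opening is the suspected explanation. A cold spin followed by direct injection would therefore measure cysteine well and miss most of the HPPTCA.

Go ahead only after adding a five-hour room-temperature wait between acidification and centrifugation, for calibrators and samples alike, without neutralizing or removing the reagent. I expect that to work, although the timing has had little independent confirmation. Before using participant plasma, follow a spiked pool hourly and the next morning to establish when its peak stops growing.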